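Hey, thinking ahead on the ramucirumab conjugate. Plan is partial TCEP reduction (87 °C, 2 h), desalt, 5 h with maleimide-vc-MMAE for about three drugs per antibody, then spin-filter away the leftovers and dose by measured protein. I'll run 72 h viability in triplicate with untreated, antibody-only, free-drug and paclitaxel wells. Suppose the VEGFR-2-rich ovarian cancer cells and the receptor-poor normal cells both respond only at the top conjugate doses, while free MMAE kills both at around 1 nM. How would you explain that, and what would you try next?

Free MMAE killing both lines at around 1 nM would tell you that the payload works and both are sensitive, so the conjugate is failing to deliver it through the receptor. Could the attached linker and drug be obstructing the binding sites? That's unlikely with about three drugs on the interchain cysteines, which sit well away from the antigen-binding loops.

The reduction temperature is another matter. IgG1 domains unfold at roughly 65 to 85 °C, so two hours at 87 °C, with TCEP able to reach the normally buried disulfides, will irreversibly denature the antibody and probably aggregate much of it. Whatever stays soluble can still react with maleimide, be retained by the spin filter and register as protein, so you could dose the intended concentration with almost no functional antibody in it. Killing at the top doses would then come from nonspecific uptake or traces of free drug, which affect both lines. Your antibody-only wells wouldn't reveal this, since even intact ramucirumab may do little to viability over 72 h.

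If 87 is a typo for 37, correct it before anyone follows the protocol. If a batch has really been heated that way, it can't tell you anything about VEGFR-2 targeting, and I wouldn't change the linker or cell lines on its account.

As written, the explanation would be heat-denatured antibody. Remake the conjugate from fresh ramucirumab, reducing at 37 °C for 2 h with roughly two to three equivalents of TCEP as a starting point. Confirm that it is mostly monomer by size exclusion, carries about three drugs and binds VEGFR-2 comparably to the unmodified antibody, then repeat the same viability experiment.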